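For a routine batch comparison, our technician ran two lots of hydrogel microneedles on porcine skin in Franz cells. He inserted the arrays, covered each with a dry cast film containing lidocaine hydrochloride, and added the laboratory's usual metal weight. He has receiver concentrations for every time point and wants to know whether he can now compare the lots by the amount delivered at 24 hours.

He can go ahead. Weights become unreliable under a liquid reservoir, where a loose, permeable one may let the needles rise before they swell, so that nothing is delivered. The remedy there is an open rigid grid clamped over a thin spacer. His reservoir was a solid film, which an ordinary weight holds against the array without cutting off the drug supply, so his assembly needs no change. He should correct for sample withdrawal, calculate the 24-hour amount for each cell, and report the difference between lots with its confidence interval.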